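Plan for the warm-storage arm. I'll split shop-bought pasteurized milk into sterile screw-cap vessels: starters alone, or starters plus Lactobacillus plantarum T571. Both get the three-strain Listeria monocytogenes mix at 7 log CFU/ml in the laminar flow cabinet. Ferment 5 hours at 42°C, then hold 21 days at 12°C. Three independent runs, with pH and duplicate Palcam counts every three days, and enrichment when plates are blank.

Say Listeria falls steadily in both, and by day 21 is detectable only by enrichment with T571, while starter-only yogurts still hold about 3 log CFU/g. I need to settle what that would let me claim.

Could stray Listeria from the milk or handling pass for survivors? Palcam wouldn't distinguish them, but pasteurized milk should contain few or none, and sterile vessels in a cabinet leave little opportunity for entry. Even one cell per ml would be outnumbered ten million to one and face the same acid. Both arms also share the milk and handling, so contamination can't plausibly create a consistent gap across three runs.

Blank plates with positive enrichment mean viable cells remain below the plating limit, which is 2 log CFU/g for 0.1 ml of a tenfold dilution, or 1 log for 1 ml. Starters alone therefore give about a 4 log reduction, against more than 5 or 6 with T571. The pH curves will show whether extra acidification could explain the difference.

If the runs agree, I can claim that adding T571 increased inactivation of the inoculated Listeria over 21 days at 12°C, leaving counts at least about 1 to 2 log below starters alone, depending on the plating limit, without eliminating it.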